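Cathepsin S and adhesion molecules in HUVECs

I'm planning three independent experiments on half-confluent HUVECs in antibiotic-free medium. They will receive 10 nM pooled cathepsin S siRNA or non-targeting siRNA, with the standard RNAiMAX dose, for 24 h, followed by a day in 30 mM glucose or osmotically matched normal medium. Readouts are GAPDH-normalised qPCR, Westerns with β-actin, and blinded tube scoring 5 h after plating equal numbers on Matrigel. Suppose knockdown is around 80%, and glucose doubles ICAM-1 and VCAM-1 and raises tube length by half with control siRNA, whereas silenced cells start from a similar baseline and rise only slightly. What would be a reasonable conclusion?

Picture one of our HUVECs. It spends a day taking up lipid and RNA, another in high glucose, and is then lysed or lifted onto Matrigel. At 48 to 53 hours, silencing should still be strong, and five hours on the gel is unlikely to erase its recent history, as the control cells' glucose response shows.

Could transfection have left it too sick to respond? HUVECs are sensitive to lipid, but control cells receive the same lipid and RNA dose and still double their adhesion molecules. Toxicity would have to be specific to the cathepsin S pool and severe enough to remove most of that response. Yet silenced cells have similar baseline markers and build similar baseline networks, which dying cells do poorly. Normalising expression and plating equal numbers also account for simple cell loss. Death occurring only with silencing plus glucose is conceivable, but it would have to bring all the readouts coincidentally close to baseline. That is unlikely, and trypan blue at the counting step would check it.

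Our cell also loads guide strands that can repress unintended transcripts. Pooling at 10 nM keeps each sequence dilute, so an off-target effect large enough to flatten the response is less likely than an effect of the 80% knockdown. An independent siRNA or a resistant rescue construct would secure the attribution.

Finally, it feels both sugar and osmotic pressure. We have matched the osmolarity, and although glucose can shift GAPDH, agreement with the β-actin-normalised Westerns would exclude that as the explanation.

We can reasonably conclude that cathepsin S is needed for much of the glucose-induced rise in ICAM-1, VCAM-1 and tube formation, with little effect on baseline behaviour at this degree of knockdown. That applies to acute exposure in cultured HUVECs and leaves the pathway, and its relevance to diabetic vessels, open.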